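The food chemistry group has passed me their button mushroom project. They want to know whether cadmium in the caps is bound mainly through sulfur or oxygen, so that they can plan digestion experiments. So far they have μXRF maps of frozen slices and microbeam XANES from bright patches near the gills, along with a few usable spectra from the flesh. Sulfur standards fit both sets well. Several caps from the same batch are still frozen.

The natural first move is to treat the flesh spectra as a control and conclude from the match that sulfur binds cadmium everywhere. Yet a tiny beam only returns a usable spectrum where there is enough metal. Those flesh points could simply be lesser hotspots. Most of a cap is faint flesh, which might carry most of the cadmium in a form nobody has measured.

What I really need is the bright patches set against the bulk, so my plan runs as follows.

1. I will obtain bulk XANES from the spare caps and use it for the answer. I will powder them under liquid nitrogen and measure them cold, since crushing fresh cells could introduce cadmium to new ligands.

2. I will check where each existing point falls in the map's histogram after accounting for slice thickness, then tag its loading as high, moderate or low. Adding together many weak scans should let me probe the dimmest flesh.

3. I will estimate coverage from a representative map. After background subtraction, w equals the counts from all pixels in the sampled brightness range over the total counts. If f is the sulfur-bound fraction there and f_rest is that in the remainder, f_bulk = w × f + (1 − w) × f_rest. Even with f = 1, a w of 0.3 would allow anything from 30% to 100% overall.

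4. I will apply one calibration and one library of cadmium standards to both kinds of spectra. EXAFS can check the assignment, because Cd–S bonds are longer than Cd–O bonds.

5. I will ask whether any weighted sum of the point spectra matches the bulk. A clear residual would point toward hidden cadmium or damage during handling.

This caution rests on limited, mostly qualitative evidence from plants, and the bulk may well confirm sulfur. Until I have it, I can tell the group only what binds cadmium at these spots and how loaded they are. The cap as a whole remains undetermined.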